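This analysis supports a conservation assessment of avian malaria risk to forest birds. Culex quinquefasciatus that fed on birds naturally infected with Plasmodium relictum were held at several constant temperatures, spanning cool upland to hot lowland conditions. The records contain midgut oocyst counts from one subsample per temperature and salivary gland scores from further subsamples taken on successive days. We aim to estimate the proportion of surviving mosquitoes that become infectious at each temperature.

We will treat establishment, onward conversion and development speed as three separate quantities. Oocyst prevalence alone would miss any infections that fail after establishing. For Plasmodium falciparum in laboratory Anopheles gambiae, such failure is rare at moderate temperatures but affects most infections at a constant 30 °C. Neither the threshold nor the size of that loss can be assumed for bird malaria, so we will estimate both.

At each temperature, gland positives on day t will be binomial with probability O × C × F(t). Here O is oocyst prevalence, C is the chance that an oocyst-positive mosquito ever becomes gland-positive, and F(t) rises from zero to one as successful infections mature. Midgut and gland records will be fitted jointly, and the estimates will guide separate temperature curves for O and C.

We will check C against plateau gland prevalence divided by oocyst prevalence. Where gland prevalence is still increasing at the last dissection, we will report conversion as unresolved. The assessment will use O × C, with mortality handled separately, as a measure of sporozoite carriage under constant temperatures.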